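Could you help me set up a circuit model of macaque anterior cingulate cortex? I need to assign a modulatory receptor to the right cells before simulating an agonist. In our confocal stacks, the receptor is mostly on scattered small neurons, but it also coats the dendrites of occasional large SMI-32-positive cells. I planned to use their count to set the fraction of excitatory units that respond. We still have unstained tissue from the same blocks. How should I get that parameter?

Establish what those large cells are first, because your excitatory fraction could be zero. SMI-32 labels some big multipolar neurons that are probably interneurons, and a receptor restricted to interneurons would pick out exactly those. Modeling them as excitatory could reverse the predicted drug effect. Neither their size nor clean antibody controls settle this, so list them as undetermined for now, without even a provisional pyramidal label. Steps 2 and 3 matter most.

1. Survey all receptor-positive cells. If they are mainly multipolar and clear pyramids are blank, suspect that the large ones are interneurons too.
2. Follow the double-labeled dendrites through the stacks to their cell bodies. A pyramidal call needs a pyramidal soma and a dominant apical dendrite aimed at the pia. Score several comparable radiating dendrites as multipolar, and leave unattached processes unclassified.
3. Label more cingulate sections for the receptor with neurogranin or CaMKIIα. Real pyramidal expression should show up again.
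4. Use the same receptor antibody and conditions. If a host species clash forces a substitution, verify that the large cells are still visible before trusting an absence of overlap.
5. Add GAD67 and parvalbumin, ideally in the same cells as SMI-32. Call cells GABAergic only with direct labeling, and treat a GAD67-negative soma as inconclusive.

If shape and the independent marker both support pyramidal expression, estimate your parameter as receptor-positive principal cells divided by all principal cells sampled with that marker. SMI-32 misses too many pyramids to be the denominator. If the cells are multipolar and overlap is absent, assign the receptor to probable interneurons and state that assumption. If the checks conflict, report the identity as unresolved and simulate both versions.

This caution rests on limited, qualitative macaque evidence, so there is no correction factor to borrow. Your receptor may really be on pyramidal cells, and these stains will test that.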